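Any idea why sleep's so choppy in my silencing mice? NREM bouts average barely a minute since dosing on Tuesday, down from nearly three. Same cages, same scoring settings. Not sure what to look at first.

Look first at the raw EEG and EMG around twenty or so of the new bout endings, with video if you have it. My best bet is real fragmentation from the dosing, but this quickly tells you whether the mice are actually waking.

If there are clear EMG bursts with EEG activation, compare against dosed controls lacking the silencer. If they're choppy too, suspect the drug or vehicle, and lower the dose or change the formulation. If you're using GluCl, ivermectin at 10 mg/kg i.p. can itself increase wake, so try 5 mg/kg and check that it still silences while sparing control sleep. If only the expressing mice are affected, it may be your phenotype, so check that it reverses on washout and tracks expression. Ivermectin can act for days, whereas a single CNO dose should wear off within a day.

If the mice stay asleep through the supposed awakenings, the scoring is splitting bouts. Silencing or a deteriorating electrode can shift the signal across unchanged thresholds. Hand-score an hour from before and after dosing, blinded and at the same clock time, then recalibrate with a consistent rule for brief arousals.

If undosed mice are also affected, ask what changed in the room on Tuesday. Check weights and injection sites today too, since discomfort fragments sleep, and call the vet for tremor, unsteadiness or weight loss.

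Without controls, pause dosing, record until bouts recover, then run a counterbalanced drug and vehicle comparison that includes non-expressing mice.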